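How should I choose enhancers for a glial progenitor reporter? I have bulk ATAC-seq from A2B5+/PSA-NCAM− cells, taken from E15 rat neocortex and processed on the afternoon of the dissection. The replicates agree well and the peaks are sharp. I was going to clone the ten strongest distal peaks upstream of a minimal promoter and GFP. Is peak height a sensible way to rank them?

Remove the neurons and remake the libraries before cloning anything. Expand the sorted cells for roughly a week in serum-free DMEM/F12 with N2 and bFGF (10 ng/mL) on fibronectin/laminin, splitting twice and keeping only adherent cells. Poor attachment and survival eliminate the neurons, which you should confirm by βIII-tubulin staining.

Only about a fifth of your fresh fraction consists of progenitors. The rest are neurons with identical sorting markers, so re-sorting cannot help, and your tallest peaks could yield neuronal reporters. Culture may alter chromatin, so validate the new candidates in tissue.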